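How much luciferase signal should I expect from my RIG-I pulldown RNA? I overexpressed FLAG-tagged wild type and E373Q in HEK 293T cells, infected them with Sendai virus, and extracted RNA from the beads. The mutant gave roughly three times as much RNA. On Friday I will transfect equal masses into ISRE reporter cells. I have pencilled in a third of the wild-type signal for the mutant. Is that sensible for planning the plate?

Plan for a signal near background. Your one-third assumes that E373Q keeps all its viral RNA and simply collects host RNA on top. But RIG-I needs ATP hydrolysis to leave host duplexes. E373Q apparently gets stuck on them, especially on 28S rRNA, so little protein remains for viral ligands. Your reporter cells ignore that host RNA.

Build the plate to distinguish a tiny signal from none. Include RNA from an irrelevant-protein pulldown and an RNA-binding mutant, both from infected cells. Transfect about 250 ng per well in a 24-well plate, and dilute wild-type RNA serially down to background.

Subtract background and use that curve to obtain the mutant's relative activity per mass, A. Multiply by Y, the mutant-to-wild-type ratio of RNA yield per recovered protein. Dilution alone gives about one, whereas you should expect far less. Report an upper bound if the mutant matches the controls.

Competition is an inferred explanation, so check for 28S enrichment, measure viral RNA in inputs and pulldowns, and mix the preparations to test for reporter inhibition.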